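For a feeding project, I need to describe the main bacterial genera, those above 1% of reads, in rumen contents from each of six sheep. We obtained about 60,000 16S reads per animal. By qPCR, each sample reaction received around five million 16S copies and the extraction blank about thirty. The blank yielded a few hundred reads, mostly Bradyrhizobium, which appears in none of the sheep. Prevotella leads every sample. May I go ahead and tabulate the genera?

Go ahead and calculate each genus's share of its animal's quality-filtered reads, then report those above your 1% limit. The ordinary check against the blank is enough here.

Extra caution is needed when a sample supplies so little template that reagent DNA competes with it. Contaminants present at around one copy per PCR then turn up at random, and a blank can miss them. Such samples are judged against a consistent dominant contaminant within them, or by replicate PCRs.

Your reactions, however, each began with about five million copies. A genus at 1% corresponds to something like fifty thousand templates, whereas the entire blank held about thirty. A few stray molecules cannot produce that signal, so you need neither a contaminant-based cutoff nor additional amplifications.

Make the usual table or stacked bar chart, grouping the rarer genera as "other". In your methods, give the qPCR loads and sequencing depth, and state that the blank's main genus was undetected in the samples. Describe the values as relative read abundances, since they are not cell counts.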